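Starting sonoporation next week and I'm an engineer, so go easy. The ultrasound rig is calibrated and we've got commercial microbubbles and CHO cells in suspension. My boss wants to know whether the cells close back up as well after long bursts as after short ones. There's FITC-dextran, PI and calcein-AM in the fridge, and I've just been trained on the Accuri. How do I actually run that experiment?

Use two dyes at different times. FITC-dextran, present during ultrasound, gets trapped in cells that open and reseal. PI, added later, marks cells that are still leaky or dead. Skip calcein-AM, which shares FITC's detector.

1. Prepare 0.5 mL samples at a million cells per mL in HBSS with calcium, which resealing needs. Keep them at 37°C.
2. Add dextran to 1 mg/mL (ideally 4 to 10 kDa), then gently mix in about 20 bubbles per cell just before exposure, since they float.
3. Expose at fixed pressure, adjusting burst repetition rate to match total on-time. At 1 MHz, try 0.3 MPa for 10 seconds, comparing 10 cycles at 1 kHz with 1,000 cycles at 10 Hz.
4. Wait 10 minutes at 37°C. Wash twice by spinning at 300 g for 5 minutes and replacing the liquid.
5. Add PI to 2 µg/mL, wait 5 minutes on ice, and run equal volumes, aiming for 10,000 cells in the control. Read FITC in FL1 and PI in FL3.

Include a sham with bubbles and both dyes but no ultrasound to set your thresholds. Also bring unstained cells, sonicated cells with dextran only, and heat-killed cells (65°C, 10 minutes) with PI only. Ask your trainer to use these for compensation, which corrects color overlap.

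Green, PI-negative cells have resealed. Divide their number by all affected cells (resealed plus PI-positive), after subtracting sham background. Report cell loss too, because shattered cells vanish and can make a harsh setting look good.

Spend day one finding a pressure that gives roughly 10 to 30% green cells, then run triplicates on three days, shuffling the order because bubbles deteriorate. Long bursts may simply injure more cells, so try three pressures and compare resealing at similar fractions affected. If your boss also wants closing speed, add PI to separate tubes at 0, 1, 3 and 10 minutes, before washing.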